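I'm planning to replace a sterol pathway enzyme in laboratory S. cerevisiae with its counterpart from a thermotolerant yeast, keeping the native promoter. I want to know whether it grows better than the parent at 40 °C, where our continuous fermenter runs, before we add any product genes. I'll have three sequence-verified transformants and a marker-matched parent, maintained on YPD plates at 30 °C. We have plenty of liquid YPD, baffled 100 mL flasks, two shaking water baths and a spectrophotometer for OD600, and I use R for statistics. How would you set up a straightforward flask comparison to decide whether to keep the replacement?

A single growth curve after a shift to 40 °C could give you a convincing winner for the wrong reason. Cells from 30 °C arrive with membranes, stored sterol esters and enzymes made at that temperature, and these can support several divisions. A strain that tolerates the shift better, or coasts longer on its reserves, would look much like one that can grow indefinitely in the heat. Equally, the parent might keep pace for five doublings and only then falter. One flask covers roughly that span of exponential growth, whereas your fermenter depends on the rate after the inherited material is gone. I don't know that the ranking will change, but a sterol alteration makes it plausible.

Sterols in YPD are unlikely to mask the replacement, because well-aerated S. cerevisiae takes up very little. The matched parent covers marker effects, and agreement among three transformants makes a stray mutation an unlikely explanation. Differences in cell size can distort final OD, but largely cancel from a growth rate once size has stabilized. A small temperature difference between baths matters near the growth limit, though only if strains are divided unevenly between them.

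I would run the comparison as serial transfers at 40 °C. Put all three transformants and the parent in each bath, in 20 mL of YPD at OD600 0.05, and dilute into prewarmed medium before they pass about 1, using smaller inocula overnight. Continue for about 20 generations, recording any culture that stalls, and do this three times from fresh colonies. In R, fit log OD against time for each passage and compare the late slopes, with run and bath as blocks. Keep the replacement if all three transformants settle at a stable rate above the parent's, or keep dividing after it stops.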